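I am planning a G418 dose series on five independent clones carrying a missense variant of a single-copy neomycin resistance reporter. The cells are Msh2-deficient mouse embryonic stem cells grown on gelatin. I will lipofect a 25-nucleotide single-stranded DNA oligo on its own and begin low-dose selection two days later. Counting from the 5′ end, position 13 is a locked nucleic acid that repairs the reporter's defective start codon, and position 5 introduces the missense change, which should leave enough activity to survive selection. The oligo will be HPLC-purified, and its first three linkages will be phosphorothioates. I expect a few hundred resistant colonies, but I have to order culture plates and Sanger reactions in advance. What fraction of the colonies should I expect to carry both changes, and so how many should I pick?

It is tempting to expect nearly every colony to carry both changes, since they are only eight nucleotides apart on one molecule. However, selection demands only position 13, so the answer depends on how much of the oligo survives to enter the chromosome.

Mismatch repair should not remove the missense change, because your cells lack Msh2. HPLC purification makes truncated starting material an unlikely major cause of loss. The variant should survive low-dose G418, although any growth disadvantage could reduce its share.

Processing inside the cell is the harder problem. The oligo is thought to anneal at a replication fork and be joined into the new strand much like an Okazaki fragment, whose 5′ end is normally displaced and trimmed before ligation. Position 5 has only four paired bases on its outer side, so the mismatch may encourage that end to fray into a flap. Trimming could then remove the missense base while sparing the central locked nucleotide, giving a resistant colony with an otherwise wild-type coding sequence.

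Would the phosphorothioates prevent this? They slow exonucleases at the tip, but they link only nucleotides 1 to 4, and a flap endonuclease can cut beyond them. A protected end might even require such a cut before ligation. I therefore would not count on them to preserve position 5.

I would expect a minority to carry both changes and would budget on about 10%. That is a mechanistic estimate, and a few percent or a third would not surprise me. At 10%, 96 colonies give 96 × 0.10 = 9.6 double mutants on average, but at 5% they give only 96 × 0.05 = 4.8. Picking 192 gives 192 × 0.05 = 9.6 even at that lower rate.

Pick 192 colonies, including small ones, and order two 96-well plates plus replicas and 192 Sanger reactions, reading across both sites and sequencing the second plate only if needed. Split the cells into separate dishes soon after lipofection and take your five clones from different dishes, so that they are independent. I am fairly confident this will suffice, though much less sure of the exact fraction.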